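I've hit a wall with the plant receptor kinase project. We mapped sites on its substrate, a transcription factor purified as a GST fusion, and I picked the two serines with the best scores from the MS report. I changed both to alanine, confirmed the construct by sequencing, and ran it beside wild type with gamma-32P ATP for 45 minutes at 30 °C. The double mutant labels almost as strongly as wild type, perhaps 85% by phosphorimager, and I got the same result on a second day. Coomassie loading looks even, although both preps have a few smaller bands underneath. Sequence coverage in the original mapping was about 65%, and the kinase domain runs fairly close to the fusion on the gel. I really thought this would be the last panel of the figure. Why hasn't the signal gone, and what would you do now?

My best bet is that the main sites are still there. MS scores measure confidence in an identification, not how much phosphate a site carries or what put it there, and a third of your sequence went unseen. Before making more mutants, though, rule out that you're counting the kinase.

1. The major sites may be elsewhere. Check the report for threonines, which plant receptor kinases often favour, and for alternative positions near your two serines. Remap the double mutant using chymotrypsin or Glu-C alongside trypsin. Favour sites that increase with time and whose unmodified peptides are depleted. If the fusion was made in E. coli, it may give sporadic phosphosites without your kinase, possibly including your two serines. Not every lab sees this, so check with three identically processed substrate-plus-ATP controls, including wild type, and count only sites that rise reproducibly above them.
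2. Autophosphorylated kinase may overlap the fusion. These kinases often label themselves strongly, which could hide a large drop in substrate signal. Separate the bands with a longer run or a different gel percentage, or cleave off the GST if the construct allows. Capturing the substrate on glutathione beads also works, provided the kinase isn't GST-tagged.
3. The reaction may have plateaued. By 45 minutes, slower secondary sites can catch up, or ATP can become limiting. Use less kinase and shorter times, with about 50 to 100 µM cold ATP.
4. The label may be on GST or the linker. This is less likely, and cleaving the tag would settle it.

I'd run one gel with kinase alone, kinase plus GST, each substrate without kinase, and wild type and mutant with kinase at 5, 15 and 45 minutes. Overlay the phosphorimage on the stained gel and quantify only the full-length band, as the smaller ones are probably breakdown products.

Signal at the fusion's position in the kinase-only lane means overlap, and a gap between wild type and mutant only at early times means saturation. If a cleanly resolved band labels similarly throughout, remap.

Should that give no clear candidate, label three or four overlapping fragments and mutate the serines and threonines in the strongest one in clusters.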